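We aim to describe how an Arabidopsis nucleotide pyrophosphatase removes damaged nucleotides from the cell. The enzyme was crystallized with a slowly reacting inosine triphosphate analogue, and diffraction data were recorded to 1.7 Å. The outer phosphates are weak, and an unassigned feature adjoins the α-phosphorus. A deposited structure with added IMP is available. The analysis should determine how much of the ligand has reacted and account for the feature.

Sister co-crystals will supply the product model. We will leave them without fresh analogue until omit maps show only a well-defined monophosphate, then build its pose afresh in several crystals. Product formed there may preserve its post-inversion orientation despite losing metal and leaving group. Added IMP may relax, leaving the feature unexplained and wrongly suggesting a pentacovalent species.

Substrate and aged product will be refined as tetrahedral species with occupancies summing to one. Because the precedent is a single different enzyme, we will superpose both product structures to see which puts an oxygen in the feature.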